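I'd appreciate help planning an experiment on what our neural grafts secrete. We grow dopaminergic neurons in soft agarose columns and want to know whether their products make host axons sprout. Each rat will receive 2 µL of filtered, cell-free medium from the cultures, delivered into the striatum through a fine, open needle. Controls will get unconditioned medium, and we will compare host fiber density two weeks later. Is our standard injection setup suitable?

Your fiber measurements will come from host axons responding to dissolved factors spreading from the injection site. Delivery damage becomes an issue when the agarose column itself travels in the needle: limited descriptive histology shows that open needles occasionally compress such grafts in rat brain. Your needle holds only cell-free liquid, so there is no aggregate, gel or axon bundle to deform at any stage.

Go ahead with your standard open needle. Infuse the 2 µL at your usual rate, treat the controls identically, and compare fiber density at two weeks.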